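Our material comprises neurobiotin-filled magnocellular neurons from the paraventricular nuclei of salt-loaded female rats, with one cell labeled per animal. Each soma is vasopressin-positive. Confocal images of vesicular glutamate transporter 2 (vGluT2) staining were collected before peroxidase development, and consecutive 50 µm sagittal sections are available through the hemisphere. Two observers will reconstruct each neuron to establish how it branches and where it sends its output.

Observers will number all processes arising from the soma and proximal dendrites at 100× and withhold names until each is fully traced. Finding a pituitary-directed fiber will not end the search. Such neurons may bear several axon-like processes, and treating the remainder as dendrites would conceal central outputs.

The score sheet will have four non-dendritic categories. A main axon sweeps around the fornix toward the median eminence. A collateral branches from a main axon. An additional axon-like process has its own origin and shows vGluT2, constant width over a long course, or profuse thin beaded branches. A short dendritic offshoot with only beading is ambiguous.

Both observers will examine periventricular, preoptic, amygdalar and habenular territory. Because staining can resume after an interruption, they will search onward wherever it stops at the stria medullaris, fornix or internal capsule, recording such links as inferred.

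Origins and branch points will be reported per category as lower bounds, including and excluding ambiguous processes. Support for multiple axons is limited and mainly light-microscopic, so each origin will require through-focus photographs.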